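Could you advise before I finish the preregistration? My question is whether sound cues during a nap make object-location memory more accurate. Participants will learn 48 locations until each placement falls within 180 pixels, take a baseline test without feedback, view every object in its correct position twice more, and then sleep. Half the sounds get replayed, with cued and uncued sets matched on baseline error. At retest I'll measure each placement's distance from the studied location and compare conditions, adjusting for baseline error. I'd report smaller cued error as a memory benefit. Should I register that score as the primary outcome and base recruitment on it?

The score will support the claim if cued and uncued objects differ only in replay, and if replay acts on the location being scored. The first condition looks secure. Both sets share a participant, a learning criterion and a nap, and they are matched on baseline error.

The second needs more thought. A test without feedback is also a learning event, so a participant may remember their own slightly wrong placement. If that were the last experience before sleep, a sound could strengthen the mistake, and distance from the studied location could miss a real effect on memory. Here, however, every object appears twice more in its correct position after the test. The most recent exposure therefore agrees with the scoring target, which makes this risk small.

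Those viewings do mean that baseline error no longer measures memory at sleep onset. Change from baseline would mix restudy with sleep, but both sets receive the same restudy, so their comparison remains fair. The covariate may simply remove less variance. Restudy could also leave little room for improvement, although a 180 pixel criterion, 48 locations and a continuous score make a floor unlikely. Occasional guesses or swaps between objects will add noise, yet reducing them would still count as more accurate memory for the question posed.

The proposed score is very likely a sound primary outcome, and smaller cued error can be reported as a benefit relative to uncued objects. Register it, with the cued set chosen at random from the two matched sets, and base recruitment on the smallest worthwhile within-participant difference in that score.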